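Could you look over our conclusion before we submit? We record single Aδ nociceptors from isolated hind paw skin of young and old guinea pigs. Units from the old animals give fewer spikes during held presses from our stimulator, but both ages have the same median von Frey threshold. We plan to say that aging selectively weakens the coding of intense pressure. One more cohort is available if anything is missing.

Pairing filament thresholds with stimulator-driven firing is customary, but it compares a coarse measurement with a fine one. Filaments often roughly double in force, so even a 50% rise with age could leave your medians tied.

Spend the last cohort on measuring force at the first spike during a continuous, feedback-controlled ramp. At each unit's most sensitive spot, pilot 0 to 100 mN in 10 seconds, going slower if firing starts immediately. Then fix the rate and tip for both ages. Count nonresponders as exceeding the maximum, and run your held presses separately.

Estimate the old-to-young threshold ratio, leaving out the earlier filament values. Keep the word "selectively" only if its confidence interval rules out a shift you would care about. Next, replot spike counts against force above each unit's own threshold. If the ages now overlap, threshold may explain the deficit, while unequal slopes suggest altered gain.

Support for ramps over filaments is still indirect, so take both readings from the new units and compare them.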